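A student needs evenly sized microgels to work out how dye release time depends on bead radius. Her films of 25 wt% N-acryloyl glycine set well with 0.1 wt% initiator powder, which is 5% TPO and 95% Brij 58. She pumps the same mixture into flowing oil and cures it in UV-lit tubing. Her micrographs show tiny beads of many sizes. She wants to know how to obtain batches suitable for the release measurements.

Question 1. What would most people try first?

They would adjust the pumps and keep the recipe, because the films cured.

Question 2. Why might that disappoint?

The powder is mostly surfactant, which lowers interfacial tension and probably causes jetting. Films cannot reveal this, and mixed radii blur release curves.

Question 3. What should she do before measuring release?

She should use the lowest loading that gels, starting at 0.001 wt% powder, with 25 wt% monomer and about 20 minutes of UV. She should then confirm conversion by FTIR and a diameter coefficient of variation below 10%.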